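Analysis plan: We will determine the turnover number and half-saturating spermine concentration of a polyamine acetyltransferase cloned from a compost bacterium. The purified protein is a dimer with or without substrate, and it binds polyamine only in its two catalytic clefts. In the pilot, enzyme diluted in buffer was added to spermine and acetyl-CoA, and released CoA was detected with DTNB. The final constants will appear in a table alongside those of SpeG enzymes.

Establish initial-rate conditions first, choosing an enzyme concentration and reaction time that give linear product formation and consume no more than about 10% of either substrate. Check this at the lowest spermine concentration, where depletion matters most.

Enzyme handling needs special care with SpeG, whose substrate also occupies an allosteric site between subunits. Diluting SpeG without polyamine and adding it last can greatly understate its efficiency, so it is kept with polyamine and started with acetyl-CoA. Our protein binds polyamine only in its catalytic clefts and has no such site to fill. We will therefore keep the ordinary procedure.

1. Dilute reductant-free enzyme in 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Leave out albumin, which can be acetylated.
2. Prepare replicate wells with spermine concentrations spanning both sides of half-saturation and acetyl-CoA at 1 mM final. Include an enzyme-free blank at each concentration.
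3. Add enzyme last, bringing the volume to 100 µL, and incubate at 22°C for the chosen time.
4. Stop with 100 µL of 6 M guanidine-HCl. Add 100 µL of 0.4 mM DTNB with 1 mM EDTA. Make both solutions in 100 mM Tris pH 8.0.
5. Read at 412 nm, subtract the blanks, convert absorbance to CoA concentration using thiol standards, and divide by reaction time.
6. Fit v = Vmax·S/(Km + S), where S is spermine concentration. Inspect the residuals and compare with a Hill fit, keeping the simpler model unless the data clearly require cooperativity.
7. Divide Vmax by the active-site concentration to obtain kcat, and calculate kcat/Km.

We will report the constants with confidence intervals as apparent values at 1 mM acetyl-CoA, and state the temperature and order of addition.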